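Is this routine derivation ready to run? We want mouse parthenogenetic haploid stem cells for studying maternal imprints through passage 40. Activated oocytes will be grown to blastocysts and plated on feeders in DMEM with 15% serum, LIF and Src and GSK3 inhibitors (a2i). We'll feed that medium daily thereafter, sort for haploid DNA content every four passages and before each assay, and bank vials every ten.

Diploidisation is the usual concern, but your regular sorting covers it. I'd look instead at the way the plating recipe becomes the permanent one. An ingredient useful for a short while may, over many divisions, undermine marks that cells can't readily rebuild.

The androgenetic counterparts of your cells progressively lose paternal H19 and IG methylation in serum plus a2i, probably because of serum. Whether maternal imprints suffer likewise is untested. If they do, you could mistake a medium-induced loss for instability inherent in the oocyte's marks.

I would amend the plan before starting. Adopt the schedule that protects androgenetic lines: hold a2i and LIF constant from plating, use serum for the outgrowth and one or two passages, then maintain in serum-free N2B27 on feeders. Don't drop serum at plating, as androgenetic outgrowths then fail to passage. Because protection of maternal marks is also unproven, leave a sister culture in serum and bisulfite-sequence your regions, such as Snrpn and Peg3, in both at early and late passages. That should tell you whether either medium preserves them.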